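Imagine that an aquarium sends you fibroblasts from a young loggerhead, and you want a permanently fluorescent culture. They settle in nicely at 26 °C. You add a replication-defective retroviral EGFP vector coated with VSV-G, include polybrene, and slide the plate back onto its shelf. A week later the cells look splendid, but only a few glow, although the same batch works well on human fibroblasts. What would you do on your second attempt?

Many of you will say to add more vector. Look at temperature first. That shelf suits the turtle, but your vector derives from a mammalian virus and works poorly in the cool. So move the plate to 37 °C for just the 12–20 hours of infection, then replace the inoculum and bring it home to 26 °C. These cells tolerate one warm night, and something like a third may light up. That figure rests on little evidence, so keep an unwarmed plate alongside and check that both resume growing.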